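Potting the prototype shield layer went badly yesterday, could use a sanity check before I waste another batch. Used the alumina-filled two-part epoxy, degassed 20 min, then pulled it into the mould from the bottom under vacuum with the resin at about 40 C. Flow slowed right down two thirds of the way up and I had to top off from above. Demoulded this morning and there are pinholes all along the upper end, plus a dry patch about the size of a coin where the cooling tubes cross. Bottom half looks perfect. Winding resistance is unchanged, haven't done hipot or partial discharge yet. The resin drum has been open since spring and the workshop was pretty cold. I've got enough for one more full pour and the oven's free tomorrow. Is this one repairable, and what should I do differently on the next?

It's probably repairable if the dry patch is shallow. Cut back to sound resin, dry it, vacuum-fill the patch and pinholes with unfilled epoxy, then cure and run hipot and partial discharge. If dryness extends between turns or discharge persists, keep it for mechanical tests.

Most likely the cold mould thickened the resin, and topping off trapped air. Dry the assembly overnight in the oven, pour with mould and resin at 40 to 50 C (pot life permitting), and vent the tube crossing. Fill into a riser, then release vacuum before gelation.

First, warm and stir the drum, since settled filler or crystals also slow flow, and cure a degassed cupful. Persistent frothing or pinholes suggest moisture, so buy fresh material. Early thickening means you should pour cooler or faster.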